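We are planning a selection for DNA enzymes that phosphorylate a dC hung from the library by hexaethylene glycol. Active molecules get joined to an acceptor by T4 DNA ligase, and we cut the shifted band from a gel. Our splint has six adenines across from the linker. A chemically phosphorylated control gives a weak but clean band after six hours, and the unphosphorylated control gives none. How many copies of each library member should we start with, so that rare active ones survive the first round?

Fix the capture before sizing the library. Your control is already phosphorylated, so its weak band suggests that you would discard most active molecules too. Six stacked adenines span about 29 Å, while the linker typically reaches only about 19 Å. Longer incubation will recover little of that loss.

Order a splint with two thymidines there, since two bases match the linker's span. If your construct needs six positions, use thymidines, which apparently loop out. Expect tens of times more capture than you have now, and allow about 20 hours.

Retest the control at 3.3 µM with 4 µM ligase, 1.25 equivalents each of splint and acceptor, and at most 33 µM ATP. Use a full-length control, because this advice derives from a short model junction, and confirm that unphosphorylated material still gives no band.

Then multiply the measured capture fraction by your gel recovery and the fraction of active molecules you expect to react. Call that p. With N copies, survival probability is 1 − (1 − p)^N, so roughly 3/p copies give at least 95%.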